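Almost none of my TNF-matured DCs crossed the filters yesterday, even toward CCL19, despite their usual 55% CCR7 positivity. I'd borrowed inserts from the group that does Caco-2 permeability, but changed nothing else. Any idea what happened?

My bet is that the pores were too small. Caco-2 permeability work normally uses 0.4 µm membranes, which let chemokine through but stop cells. DCs need 5 or 8 µm pores, and the inserts look almost identical. Check the packaging or ask the group for the product number. If it says 0.4 or 1 µm, you have your answer, and even 3 µm can reduce recovery considerably.

For the next run, I'd do the following:

1. Go back to your usual inserts, or get uncoated 5 µm polycarbonate ones. For the 6.5 mm size, load 50,000 to 100,000 DCs in 100 µL over 600 µL of medium, and allow three hours at 37°C.

2. Use a fresh CCL19 aliquot at your usual concentration, or 100 to 250 ng/mL. Include wells without chemokine, plus one with cells added directly to the bottom, which gives you the input count and checks your recovery.

3. If you can't identify the borrowed inserts, run one beside your usual type with the same cells. Migration through yours alone settles it.

If the pores turn out to be the right size, check the fit and coating next. An insert from another brand can sit too high to contact the medium properly or trap a bubble underneath, so use its matching plate and volumes and lower it in at an angle. A collagen coating or different membrane material can also retain DCs. Swab the top of a used filter and stain it with DAPI or crystal violet: plenty of cells underneath means they crossed and stuck.

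Only if your usual inserts also fail with fresh chemokine would I suspect the cells. CCR7 staining doesn't guarantee migration, and adding PGE2 at 1 µg/mL during maturation usually improves the response of TNF-matured DCs.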